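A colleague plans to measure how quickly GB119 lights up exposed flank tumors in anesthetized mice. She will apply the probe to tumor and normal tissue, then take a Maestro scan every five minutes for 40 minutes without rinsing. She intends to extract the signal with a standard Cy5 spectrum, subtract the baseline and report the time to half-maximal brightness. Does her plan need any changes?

The main thing to reconsider is the single spectrum, which assumes that activation changes only brightness. GB119 activated on flank tumor is also spectrally shifted from intact probe. Her drops will start out intact and become progressively activated, so fitting one shape throughout could distort the rise she wants to time. The shift is known from just one example, with no measurement of its size, so she should build a check into the experiment.

1. Before dosing, record untreated tissue and the stage. Excite at 575–605 nm, use the 645 nm emission filter and scan 630–850 nm in 10 nm increments.
2. Apply 10 µM probe in 2–3 µl drops. Capture the intact reference straight away from treated skin, together with probe in a tube.
3. Capture the activated reference from tumor at its maximum, at about 30 minutes. Subtract autofluorescence from both probe references.
4. Unmix every time point into intact probe, activated probe, tissue and stage. Read the half-maximal time from the activated curve only.
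5. Follow a separate tumor site given probe with a 100-fold excess of the cathepsin inhibitor GB111-NH2. This site may contain some activated probe, so it must not supply the intact reference.

The activated curve should climb on tumor, remain low on normal tissue and be reduced by inhibitor. That reduction ties the signal to the enzyme, but it does not explain the spectral shift.

If she adds a final rinse, she should leave that reading off the curve and compare it only with other rinsed sites. Washing alone takes away slightly more than half the activated signal from live flank tumors.

Finally, she should process tumor, normal and inhibitor sites with and without the intact component, since the fuller fit has not been shown to perform better. If the curves are much the same, she can follow her original plan with the inhibitor control added. If they diverge, she should keep both probe components and the control.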